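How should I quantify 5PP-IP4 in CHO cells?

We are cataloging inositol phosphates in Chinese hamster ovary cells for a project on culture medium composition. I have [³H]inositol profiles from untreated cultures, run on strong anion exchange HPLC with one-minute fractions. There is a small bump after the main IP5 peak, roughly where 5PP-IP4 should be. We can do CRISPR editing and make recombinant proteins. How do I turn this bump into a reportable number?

Best answer: Your bump may hold three things. On its early side is I(2,3,4,5,6)P5 or its enantiomer I(1,2,4,5,6)P5, which you can resolve from the rest. After that comes 5PP-IP4, apparently together with an unknown species. Simple integration therefore overcounts, although the later peak may well be mostly IP6 kinase product even without treatment.

Sort out the separation first. Use recombinant IP6K1 to make one marker, I(2,3,4,5,6)P5, from labeled IP6 and ADP. Make the other, 5PP-IP4, with the same enzyme, labeled I(1,3,4,5,6)P5 and an ATP-regenerating system. Shorten your fractions until each has its own integration window. Removing IP6Ks tends to push the first peak up and the second down, so a shared window could persuade you that there was hardly any 5PP-IP4.

Then knock out every expressed IP6K. Deleting just IP6K1 or IP6K2 leaves activity behind, so remove both and establish that you cannot detect IP6K3, IP7 or IP8.

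Grow edited and parental cells side by side with label for about five days, using inositol-free medium and dialyzed serum. Extract in cold 1 M perchloric acid and keep the lipids for counting. For the later peak, calculate this in three or more experiments:

R = (knockout peak counts / knockout lipid counts) / (parental peak counts / parental lipid counts)

Multiply the normalized parental signal by 1 − R to estimate the IP6K-dependent amount. You will undershoot if editing increases the unknown species. Leftover counts do not by themselves mean that editing failed, and you should call them unidentified.

For supporting evidence, give cells 10 mM sodium fluoride for an hour and examine extracts by polyacrylamide electrophoresis. Look for 5-IP7, IP8 and probable 5PP-IP4 in parental cells, and only the slower PPIP5K product 1-IP7 in edited cells.

This advice draws on a single pyrophosphate-rich human line and one separation method. Your hamster cells may show a smaller drop, which your own R will reveal.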